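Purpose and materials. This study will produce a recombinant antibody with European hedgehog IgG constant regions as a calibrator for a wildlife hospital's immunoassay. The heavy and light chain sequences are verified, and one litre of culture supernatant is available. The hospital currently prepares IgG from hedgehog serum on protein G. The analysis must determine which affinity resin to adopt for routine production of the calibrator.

Resin selection will rest on the construct's own subclass and Fc sequence, because the behaviour of polyclonal serum may not transfer to a single antibody. We will align the Fc with human IgG1 and compare the protein A and protein G contact residues at the CH2–CH3 junction. If the protein A footprint is largely conserved, we will pilot that resin below capacity. Since sequence only predicts binding, we will compare heavy chain in the load, flow-through and eluate, changing to protein G if substantial intact antibody escapes capture.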